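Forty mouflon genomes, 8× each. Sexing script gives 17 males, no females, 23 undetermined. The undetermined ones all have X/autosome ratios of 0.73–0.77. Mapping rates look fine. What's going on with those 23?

Those 23 are almost certainly your females. On the sheep reference Oar_v4.0, ratios can fall well below 1.0 and 0.5, so ordinary ewes miss the human female cutoff of 0.8 that many scripts use. Incomplete assembly is the suspected cause, and deeper sequencing won't help. A 17 to 23 split is an ordinary sex ratio, and contamination or sex chromosome abnormalities wouldn't give the same value in 23 animals.

Plot all 40 ratios and check for two clusters, the upper roughly twice the lower. Then set two cutoffs in the gap. For Oar_v4.0 at mapping quality 20, start with female if the ratio minus 1.96 standard errors exceeds 0.65, and male if the ratio plus 1.96 standard errors is below 0.50, leaving the rest undetermined. Recalibrate for other assemblies or filters.

For independent confirmation, especially if your males currently sit at 0.5, check any recorded sexes, SRY coverage and X heterozygosity outside the pseudoautosomal region. The 23 should lack SRY reads and be heterozygous along X, while the males show the reverse.

If you want to trace the shift, I'd consider these causes:

1. Part of the reference X is poorly assembled or poorly matched to your animals. Plot depth along X for one male and one presumed female, and mask blocks where both drop out. If these are extensive, remap a few animals to a recent domestic sheep assembly.
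2. Filtering removes more reads from X. It is rich in repeats, and any X sequence duplicated on other scaffolds gets low mapping quality without hurting the overall mapping rate. Compare ratios at mapping quality 0 and 30, and if the filter causes the drop, use only uniquely mappable regions.
3. The calculation is biased. Collapsed repeats, unplaced scaffolds or mitochondrial reads can inflate mean autosomal depth, while counting gaps or using the wrong X length deflates X depth. Recalculate from median depth in callable windows, using only X and the 26 autosomes.

For that optional rerun, use mosdepth with 100 kb windows and mapping quality 30, discard windows dominated by gaps or poor mappability, and exclude the pseudoautosomal region, roughly 7 Mb at one end of X. If the clusters move close to 0.5 and 1.0, conventional cutoffs will do.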